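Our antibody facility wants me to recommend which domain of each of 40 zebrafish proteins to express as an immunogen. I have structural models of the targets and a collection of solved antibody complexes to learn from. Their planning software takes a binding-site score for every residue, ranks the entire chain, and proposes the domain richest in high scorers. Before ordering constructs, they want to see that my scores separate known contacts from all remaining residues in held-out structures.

The domain choices rest on a ranking that includes the core, so my reference counts should include it too. I will compute log[p_epitope(a)/p_background(a)] for each amino acid, with every non-contact residue as background, then take distance-weighted sums over roughly 22 Å. Those sums work largely by distinguishing surface-like from core-like composition. A surface-only background sounds cleaner, but it leaves a much weaker contrast, and a separate accessibility term will not fully repair the ranking. I will check all-residue AUC on held-out families before recommending any constructs.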